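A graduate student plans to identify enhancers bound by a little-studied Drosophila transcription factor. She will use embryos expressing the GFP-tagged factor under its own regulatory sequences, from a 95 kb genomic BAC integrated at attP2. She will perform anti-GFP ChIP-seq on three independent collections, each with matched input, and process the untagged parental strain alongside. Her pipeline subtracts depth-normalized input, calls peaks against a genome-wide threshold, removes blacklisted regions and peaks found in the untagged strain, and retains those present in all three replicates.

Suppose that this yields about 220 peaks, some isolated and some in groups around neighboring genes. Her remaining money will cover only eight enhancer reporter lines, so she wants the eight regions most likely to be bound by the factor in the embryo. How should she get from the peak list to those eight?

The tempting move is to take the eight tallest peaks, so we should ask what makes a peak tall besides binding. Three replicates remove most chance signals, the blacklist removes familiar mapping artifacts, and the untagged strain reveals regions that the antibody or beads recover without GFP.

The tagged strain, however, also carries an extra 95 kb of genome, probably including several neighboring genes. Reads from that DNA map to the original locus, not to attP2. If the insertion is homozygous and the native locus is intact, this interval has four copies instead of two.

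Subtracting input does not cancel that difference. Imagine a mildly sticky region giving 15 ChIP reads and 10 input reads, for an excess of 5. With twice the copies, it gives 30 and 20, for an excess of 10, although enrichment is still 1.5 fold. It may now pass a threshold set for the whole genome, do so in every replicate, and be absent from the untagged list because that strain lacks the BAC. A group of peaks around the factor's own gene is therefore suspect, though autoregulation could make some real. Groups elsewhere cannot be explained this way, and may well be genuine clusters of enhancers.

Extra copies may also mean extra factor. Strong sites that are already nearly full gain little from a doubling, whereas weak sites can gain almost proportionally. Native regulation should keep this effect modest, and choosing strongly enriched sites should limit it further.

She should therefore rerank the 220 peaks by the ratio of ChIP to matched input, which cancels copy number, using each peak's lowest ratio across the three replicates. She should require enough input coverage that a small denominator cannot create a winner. Is a good ratio enough to clear a peak inside the BAC interval? Division corrects for the number of copies only if each copy gives the same background. The copies at attP2 sit in different chromatin and may not, and the untagged strain has no such copies to compare. Those peaks therefore carry a risk that the others do not. With only eight reporters and about 220 candidates, losing a real site costs her little, while choosing a false one wastes a line.

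She should look up the BAC's full coordinates and set aside every peak between its ends, including those at neighboring genes, before making the final ranking. She can then derive a binding motif from the remaining peaks and restore an excluded one only on independent evidence, such as a strong match at a distinct summit, provided such matches are rare across the interval. Her reporters should be the eight distinct regions on that list with the most consistent enrichment, favoring those with the motif near the summit.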